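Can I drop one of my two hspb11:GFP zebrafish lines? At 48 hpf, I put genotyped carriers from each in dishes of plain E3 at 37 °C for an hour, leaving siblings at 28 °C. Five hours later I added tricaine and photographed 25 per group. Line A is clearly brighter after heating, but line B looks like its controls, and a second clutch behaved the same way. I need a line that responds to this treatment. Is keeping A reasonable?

Yes, keep A.

A flat result with this reporter can mislead when embryos are anesthetized while being warmed. Mild heat appears to induce it by making muscle hyperactive, so tricaine during that hour can make a good line look useless. Yours spent the hour in plain E3 and met tricaine only for the photographs, when GFP had already accumulated. That problem therefore does not apply, and you can read the comparison at face value. Line A also shows that your heating and imaging worked.

Finish with the usual calculation. Measure the same trunk region in consistently oriented embryos, then divide each line's heated mean by its own unheated mean. A useful line gives a ratio clearly above one, beyond the scatter among its controls.

Independent transgenic lines often differ because of insertion site or copy number, so a poor responder is unsurprising. You have not shown that B would ignore every stimulus, but it fails under the conditions you intend to use, which is enough for this decision.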